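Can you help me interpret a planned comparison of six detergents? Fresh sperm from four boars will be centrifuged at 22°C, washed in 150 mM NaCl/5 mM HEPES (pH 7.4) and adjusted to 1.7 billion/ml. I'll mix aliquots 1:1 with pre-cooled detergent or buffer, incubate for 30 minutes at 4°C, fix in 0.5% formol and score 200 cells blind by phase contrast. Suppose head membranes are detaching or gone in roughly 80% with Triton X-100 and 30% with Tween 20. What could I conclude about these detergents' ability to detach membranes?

You could conclude that Triton X-100 detaches head membranes considerably more effectively than Tween 20 at the concentrations tested, over 30 minutes at 4°C, provided the gap holds across the four boars.

Boar sperm are sensitive to cold shock, so chilling could contribute some damage. However, every aliquot gets the same washing, cooling and fixation, so cold alone cannot explain a 50-point difference, and your buffer aliquot measures that background directly. Read Tween against it: a buffer value near 30% would mean Tween adds little, whereas a much lower value would mean it has a modest effect of its own.

Counting 200 cells gives a standard error of roughly three percentage points per sample, far smaller than the gap. Analyse the results as paired comparisons, with boar as the replicate. The ranking also makes chemical sense, since Triton readily enters and solubilises bilayers, while Tween 20's bulky hydrophilic head makes it much milder.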